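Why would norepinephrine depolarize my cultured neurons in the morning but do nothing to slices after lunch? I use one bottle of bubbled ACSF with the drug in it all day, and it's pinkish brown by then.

Your norepinephrine has almost certainly oxidized. The pinkish brown color comes from its oxidation products, which form readily in oxygenated ACSF at pH 7.4, especially with warmth, light and trace metals. Discard that bottle and repeat the afternoon experiments, since those products can have effects of their own.

Make a 10 to 100 mM stock in water with ascorbate or in dilute acid, and freeze single-use aliquots protected from light. Dilute it into a small volume of already bubbled ACSF just before each application, with about 100 µM ascorbate in both drug and control solutions. Wrap the reservoir in foil and replace the solution every 20 to 30 minutes, because potency can fall before you see color.

To confirm, try fresh drug on a slice after lunch, and the old solution on cultures if you want the reverse comparison. If slices still don't respond, uptake may be limiting the concentration in the tissue, so try 10 to 50 µM for five to ten minutes, or add 1 µM desipramine. After that, try 10 µM phenylephrine and 10 µM isoproterenol separately, since opposing receptor effects can cancel.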